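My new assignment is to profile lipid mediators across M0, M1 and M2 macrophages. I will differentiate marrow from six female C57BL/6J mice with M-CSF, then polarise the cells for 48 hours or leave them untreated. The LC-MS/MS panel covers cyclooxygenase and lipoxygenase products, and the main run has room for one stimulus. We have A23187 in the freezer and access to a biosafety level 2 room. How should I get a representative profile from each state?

Reaching for the freezer stock would be easy, but 2.5 µM A23187 for 15 minutes understates what these cells can make. Unpolarised or polarised, they yield substantially more product overall with 1% Staphylococcus aureus-conditioned medium for 3 hours. That is my default, and here is one workable way to do it.

1. In the containment room, I will grow strain 6850 in brain heart infusion broth for 18 hours at 37 °C with shaking, spin at 3,400 × g for 10 minutes, and pass the supernatant through a 0.22 µm filter. One batch will serve all three states.
2. Each well gets 15 µL in 1.5 mL PBS with 1 mM calcium chloride. Vehicle wells get 1% uninoculated broth, and a well without cells will show what the medium contributes.
3. At 3 hours I will transfer the supernatant into 3 mL ice-cold methanol containing deuterated standards, and assess the viability of the remaining cells.
4. After more than 2 hours at −20 °C, I will spin at 1,200 × g for 10 minutes at 4 °C, add 8 mL water at pH 3.5 to the supernatant, and extract on C18 for LC-MS/MS.

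The advantage is not consistent from lab to lab, so my first plates must test it. Cells from three of the females will be shared among four conditions: ionophore for 15 minutes, ionophore for 3 hours, conditioned medium for 15 minutes and conditioned medium for 3 hours. Each needs its own controls. I will subtract the blanks and compare each stimulus at its better time.

Should ionophore match or beat conditioned medium on our panel while leaving the cells viable, I will switch. Failing that, all three states get 1% conditioned medium for 3 hours.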